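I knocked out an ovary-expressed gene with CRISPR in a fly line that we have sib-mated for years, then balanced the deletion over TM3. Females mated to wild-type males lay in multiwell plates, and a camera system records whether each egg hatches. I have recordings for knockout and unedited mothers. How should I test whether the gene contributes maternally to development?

Years of sib-mating stand out here, because your unedited line may already lose many eggs, and the camera scores early and late deaths alike. Add TM3 sisters as a healthy reference, but retain the unedited mothers to expose recessive defects that the sisters mask. How often lines suffer this is uncertain, so compare those controls first. If they differ, assign mitotic cycles to DAPI-stained embryos aged about 50 and 90 minutes. Analyze everything, then repeat without the unedited line's arrest stage in any group. Agreement between controls, with knockouts behind both, supports a maternal contribution.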